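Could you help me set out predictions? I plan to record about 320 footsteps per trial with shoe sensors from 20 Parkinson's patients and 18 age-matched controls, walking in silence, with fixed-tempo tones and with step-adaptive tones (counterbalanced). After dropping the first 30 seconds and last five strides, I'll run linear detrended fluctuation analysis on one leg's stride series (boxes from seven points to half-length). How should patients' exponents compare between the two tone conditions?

The exponent describes how stride fluctuations persist over time. Healthy unpaced walking typically gives roughly 0.8 to 1.0, while Parkinson's gait tends to lie nearer the uncorrelated value of 0.5.

A fixed beat makes anyone following it correct each timing error, so a long stride tends to be followed by a short one. That breaks up persistence and lowers the exponent, sometimes below 0.5 if synchronisation is tight. Adaptive tones move with the walker, giving rhythmic support while allowing slow drifts in tempo to continue.

One might wonder whether skewed or more variable stride times could raise the exponent without any real sequential structure. However, scaling up the variability only shifts the log-log plot vertically, leaving its slope alone, and independent values give about 0.5 for any realistic stride distribution. Shuffling the strides would therefore bring both conditions to about that value. With your roughly 130 usable strides, any residual effect of distribution shape should be far smaller than a cueing difference of a tenth or more. Individual estimates will be noisy, but pairing across 20 patients averages much of that out.

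Predict that patients' exponents will be higher with step-adaptive tones than with fixed-tempo tones. Adaptive values may approach those of controls walking in silence, while fixed-tempo values should sit at or below the patients' own silent baseline.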